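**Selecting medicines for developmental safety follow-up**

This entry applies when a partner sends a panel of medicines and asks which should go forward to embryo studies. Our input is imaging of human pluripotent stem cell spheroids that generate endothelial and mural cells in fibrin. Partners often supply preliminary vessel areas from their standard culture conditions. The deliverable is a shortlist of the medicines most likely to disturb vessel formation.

Base the shortlist on responses both with and without added VEGF and FGF2. These factors shift growth from internal assembly toward outward sprouting while barely changing the final amount. A medicine that looks harmless under one condition can eliminate vessels under the other.

1. **Qualify the line.** Confirm networks in both media and greater early sprouting with supplements, because evidence across lines and doses is thin and 96-well use is unvalidated. If basal growth fails, try the least supplementation that restores it.
2. **Cast the cultures.** Place 10–30 small spheroids in each 25 µL gel. Feed serum-free Advanced DMEM/F12 with GlutaMAX and 60 µg/mL ascorbic acid, adding 5 µg/mL aprotinin to limit fibrin breakdown.
3. **Induce on days 0–2.** Use 6 µM CHIR99021 and then withdraw it, since prolonged exposure prevents endothelial differentiation.
4. **Dose every medicine in two media on days 2–12.** Leave one basal and add 50 ng/mL VEGF and 20 ng/mL FGF2 to the other. Replace both every three days. Do not substitute one intermediate VEGF dose, because the endpoint may have no half-maximal response.
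5. **Keep both arms on one plate.** This separates medium effects from plate effects. Give each its own vehicle, and pilot 20 µM DAPT for a medium-dependent response and sustained CHIR99021 for inhibition in both.
6. **Image near day 6 and on days 12–14.** These times capture sprouting and finished networks. Measure area, branch count and mean length, and estimate diameter as area/(count × mean length). Log sheets, rounded cells and absent endothelium individually, as labelled cells may not be vessels.
7. **Shortlist hits from either arm.** Use each arm's vehicle and variability to set cutoffs, since pooling can dilute a real effect. Test the compound-by-medium interaction across independent differentiations before reporting medium dependence. A negative result does not establish safety in pregnancy.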